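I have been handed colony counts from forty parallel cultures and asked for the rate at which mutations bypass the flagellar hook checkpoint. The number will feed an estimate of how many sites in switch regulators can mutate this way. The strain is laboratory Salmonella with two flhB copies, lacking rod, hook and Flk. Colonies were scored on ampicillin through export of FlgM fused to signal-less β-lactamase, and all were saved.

I cannot fit these counts yet. With recessive flhB mutations hidden, something like half could be secY (prl) mutants exporting the reporter through Sec. That fraction is too uncertain to use as a correction, so I will delete fliP in each isolate, recount only those losing resistance, and fit the rate to those counts.

Even that rate need not describe regulators. I will sequence fliQ, fliP and fliR in the retained originals, since impaired pores let FliK flip the switch without any hook. Those alleles get their own category before I estimate target size.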